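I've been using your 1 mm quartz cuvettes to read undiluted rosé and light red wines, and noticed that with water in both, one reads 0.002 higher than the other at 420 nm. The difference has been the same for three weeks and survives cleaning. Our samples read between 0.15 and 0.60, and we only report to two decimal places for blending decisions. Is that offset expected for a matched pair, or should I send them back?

Keep them. A steady 0.002 difference is normal for a matched pair, and usually reflects tiny differences in the windows. It is about 1.3% of your lowest reading and 0.3% of your highest, so at most it will occasionally tip the second decimal by one, which should not affect a blending decision.

If you multiply by ten to report on a 10 mm basis, the offset becomes 0.02, although the percentage is unchanged. You can remove it by zeroing on water in the same cuvette you use for the wine, always facing the same way. On a double-beam instrument, zero with water in both and keep each in its own holder.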